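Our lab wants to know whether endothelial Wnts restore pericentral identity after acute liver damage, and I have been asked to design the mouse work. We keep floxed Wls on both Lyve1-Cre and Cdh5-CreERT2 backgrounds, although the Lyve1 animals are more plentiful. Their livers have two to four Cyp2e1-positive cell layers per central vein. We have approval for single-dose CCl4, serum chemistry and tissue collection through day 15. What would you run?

Most people would dose the plentiful Lyve1 mice, expect a thin cuff of necrosis, and adjust recovery for the smaller lesion. However, there may be no lesion at all. When endothelial Wls is already gone, expect dosed mutants to resemble vehicle-treated mutants while controls develop necrosis and high ALT/AST. The remaining Cyp2e1-positive cells might activate too little CCl4 to die, though that explanation is untested. An undamaged liver cannot answer your question, so the injury must precede the deletion.

1. Use Cdh5-CreERT2;Wls(f/f) mice that have never received tamoxifen, together with Cre-only controls.
2. Give your approved CCl4 dose on day 0. Follow it with three consecutive daily tamoxifen doses in both groups.
3. Run both genotypes with tamoxifen but without CCl4. Deletion alone lowers glutamine synthetase (GS) and Cyp2e1, so losing these markers does not prove cell death.
4. Check that ALT/AST rise similarly on day 2. Support this with histology and perivenous F4/80-positive infiltrates on days 3–5. Unequal starting damage would prevent you from assigning later differences to repair alone.
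5. Quantify GS, Cyp2e1 and E-cadherin around days 5, 7 and 15, relative to each genotype's uninjured group. Controls should be nearly recovered by day 7. Expect mutants to have almost no GS, a narrow Cyp2e1 band and perivenous E-cadherin on day 15. E-cadherin also spreads during normal repair on days 2–5, so count only persistence as a defect.

The protection rests on few animals. To check it in your Lyve1 colony, run a small pilot that includes a bleed before day 2. Do not extend it to other doses or other zonation mutants, whose injury can be merely reduced or unchanged and needs measuring separately. Finally, describe your conclusion as endothelial, because Cdh5-CreERT2 cannot distinguish sinusoidal from central vein Wnt sources.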